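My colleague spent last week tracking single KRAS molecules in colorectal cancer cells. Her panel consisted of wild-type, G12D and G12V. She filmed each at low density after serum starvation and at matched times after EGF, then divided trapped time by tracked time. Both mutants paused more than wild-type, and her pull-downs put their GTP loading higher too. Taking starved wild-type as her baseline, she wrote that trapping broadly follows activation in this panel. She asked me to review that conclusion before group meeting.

Her conclusion is sound. Reading pauses as activity goes wrong when an inactive variant clings to a slow upstream activator, because any slow partner can cause a pause. EGF-recruited SOS1 is trapped roughly twice as much as BRAF, which is probably why dominant-negative S17N can pause more than constitutively active KRAS.

Her panel contains only wild-type and oncogenic proteins, with no such dominant-negative variant. Among these, trapping broadly follows activation, and her loading measurements agree. Starved wild-type is a suitable baseline. Matching the times was also right, since wild-type trapping can rise and fade within about five minutes while G12D climbs more slowly.

She should go ahead and plot trapped fraction against time for each construct, with event frequency, zone size and GTP loading alongside. Her claim does not require SOS1 tracking or depletion. Trapping results vary among laboratories, so the link to activation is worth checking in one's own cells, and her pull-downs have already done that. I recommended presenting the conclusion as written.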